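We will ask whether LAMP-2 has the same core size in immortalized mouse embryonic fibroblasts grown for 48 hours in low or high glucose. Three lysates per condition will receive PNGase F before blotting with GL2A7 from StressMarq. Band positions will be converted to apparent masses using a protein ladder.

Sizing will depend on a preliminary detection check, because this digestion abolishes the GL2A7 signal in such cells, though not consistently across labs. One lysate, incubated with and without enzyme, will be probed with GL2A7 and with C54H11 for LAMP-1. If LAMP-1 shifts and LAMP-2 appears only without enzyme, we will try an antibody validated on deglycosylated LAMP-2. Missing bands will not be attributed to glucose. The comparison will use whichever antibody demonstrably detects the core in our hands.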